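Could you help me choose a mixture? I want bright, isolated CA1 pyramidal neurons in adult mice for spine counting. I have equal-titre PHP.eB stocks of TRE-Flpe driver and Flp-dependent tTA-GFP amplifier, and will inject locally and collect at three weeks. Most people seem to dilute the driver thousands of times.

A customary dose can hide targets that need more than the one it was chosen for. Similarly, the dilute hydrogen in an anaerobic chamber reveals some hydrogenase complexes on a gel but misses others, probably because they need more gas. With your vectors, the customary dilution shortchanges Purkinje cells 30- to 300-fold, since they need about 1:30.

That failure requires a more demanding cell type, however, and CA1 is exactly where the high dilution works. Use a driver:amplifier ratio of 1:3,000, within its usual range of 1:10,000–1:1,000. Mix 3 µl undiluted amplifier, 1 µl thousandfold-diluted driver and 1 µl diluent, and inject about 250 nl. Expect several percent of infected cells to light up.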